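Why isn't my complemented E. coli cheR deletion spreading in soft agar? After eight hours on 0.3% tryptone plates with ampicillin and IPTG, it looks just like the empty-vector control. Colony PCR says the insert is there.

My best bet is that either the CheR level is wrong or the deletion also disrupts the downstream genes. First, though, check that the parent strain with empty vector forms clear rings on the same plates. If it doesn't, suspect the assay or the background, since some K-12 stocks, including BW25113, swim poorly.

If the parent spreads, work through these:

1. The induction level is wrong. CheR is normally scarce, and a large excess overmethylates the receptors and makes cells too tumbly. Try 0, 5, 25, 100 and 500 µM IPTG, as leaky expression may be enough. Use a lower-copy vector if even uninduced cells tumble constantly.

2. The deletion is polar. The cheB, cheY and cheZ genes follow cheR, so a cassette or a deletion that clips the cheB ribosome binding site can prevent rescue. Remove any cassette and sequence the junction, or test your plasmid in a known nonpolar cheR mutant.

3. The plasmid isn't making functional CheR. Colony PCR won't reveal a frameshift or a missing ribosome binding site, so sequence the whole plasmid. Also check the promoter, because a T7 vector needs a host with T7 polymerase.

The quickest way to separate these is to watch the cells swim. Grow them in tryptone broth at 30 °C to an OD600 of about 0.5, with and without IPTG. The empty-vector mutant should swim smoothly. Constant tumbling in the complemented strain suggests too much CheR or too little CheB, while unchanged smooth swimming suggests missing CheR or CheY. If nothing swims, you have a separate flagellar defect.

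For the next plates, use fresh 0.25% agar without glucose, inoculate 2 µL of mid-log culture, and keep them humid at 30 °C. Read at 8 and 16 hours, since partial rescue can appear late. If that still fails, make an in-frame deletion in RP437 and complement at low copy.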